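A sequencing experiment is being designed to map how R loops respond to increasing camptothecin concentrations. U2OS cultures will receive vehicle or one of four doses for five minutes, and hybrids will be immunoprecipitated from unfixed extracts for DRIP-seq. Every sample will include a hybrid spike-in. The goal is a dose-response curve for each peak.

Curves from cells lysed straight out of the drug could look flat where hybrids really increase. The reason follows from how reads arise.

Normalized coverage is proportional to hybrids formed multiplied by the fraction retained through extraction. Raising the dose traps more topoisomerase I near induced hybrids. SDS converts each trapped complex into a lasting nick, which is thought to let the adjacent hybrid unwind. Retention should therefore fall just where formation rises. Deeper sequencing cannot separate the two terms, and a spike-in added afterward never experiences the loss.

It follows that the complexes must be reversed before lysis. Wash all cultures with PBS, incubate for 15 minutes at 37°C in medium lacking drug, and then add room-temperature SDS/proteinase K and scrape. Use one interval throughout the series.

Support for that interval is confined to selected loci. Before making libraries, check by qPCR that recovery enlarges the gains at active genes, and by SDS/KCl precipitation that protein-linked DNA returns near baseline at the highest dose. Avoid waiting longer than necessary, because hybrids may decay.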